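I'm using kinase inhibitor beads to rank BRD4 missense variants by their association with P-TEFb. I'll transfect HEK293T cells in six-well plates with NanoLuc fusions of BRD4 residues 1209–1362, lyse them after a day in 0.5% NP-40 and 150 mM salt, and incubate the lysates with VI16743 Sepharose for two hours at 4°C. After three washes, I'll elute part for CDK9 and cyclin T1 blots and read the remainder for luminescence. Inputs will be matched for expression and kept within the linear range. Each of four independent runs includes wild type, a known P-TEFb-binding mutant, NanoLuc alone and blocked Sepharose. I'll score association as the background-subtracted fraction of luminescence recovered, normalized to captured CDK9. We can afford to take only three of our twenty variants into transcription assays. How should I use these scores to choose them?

Your scores should be suitable for this shortlist, provided wild type separates clearly from the binding-defective mutant. The main worry with kinase inhibitor beads is that some of these compounds also bind BRD4 bromodomains, which would allow recovery without P-TEFb and escape the blocked Sepharose control. However, residues 1209–1362 contain the P-TEFb-interacting region and neither bromodomain, so that route is absent.

The beads also capture many other kinases, any of which might in principle carry the fragment along. Your binding mutant tests this, because substantial recovery by another route would keep its signal high. NanoLuc alone covers binding through the tag. VI16743 occupies the ATP site of CDK9 and could influence the interaction, but a strong, mutant-sensitive wild-type signal would show that association survives both capture and washing.

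Differences in abundance are unlikely to drive the ranking, since you match expression, stay within the linear range and normalize to captured CDK9. The cyclin T1 blot will show whether the kinase has retained its partner. Some compression at the bottom is likely, as washing can make moderately and severely weakened complexes look alike, and blot normalization adds noise. I would therefore trust large, repeated differences much more than the exact order of neighbouring variants. Whether those differences matter in full-length BRD4 is what your transcription assays will address.

Go ahead as designed. Express each score relative to wild type in the same run, and compare the means and spread across the four runs. Take forward the three variants with the largest consistent departures from wild type, which will most likely be losses approaching the binding mutant. Where scores overlap, favour the variant with the more reproducible effect and steadier CDK9 and cyclin T1 capture.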